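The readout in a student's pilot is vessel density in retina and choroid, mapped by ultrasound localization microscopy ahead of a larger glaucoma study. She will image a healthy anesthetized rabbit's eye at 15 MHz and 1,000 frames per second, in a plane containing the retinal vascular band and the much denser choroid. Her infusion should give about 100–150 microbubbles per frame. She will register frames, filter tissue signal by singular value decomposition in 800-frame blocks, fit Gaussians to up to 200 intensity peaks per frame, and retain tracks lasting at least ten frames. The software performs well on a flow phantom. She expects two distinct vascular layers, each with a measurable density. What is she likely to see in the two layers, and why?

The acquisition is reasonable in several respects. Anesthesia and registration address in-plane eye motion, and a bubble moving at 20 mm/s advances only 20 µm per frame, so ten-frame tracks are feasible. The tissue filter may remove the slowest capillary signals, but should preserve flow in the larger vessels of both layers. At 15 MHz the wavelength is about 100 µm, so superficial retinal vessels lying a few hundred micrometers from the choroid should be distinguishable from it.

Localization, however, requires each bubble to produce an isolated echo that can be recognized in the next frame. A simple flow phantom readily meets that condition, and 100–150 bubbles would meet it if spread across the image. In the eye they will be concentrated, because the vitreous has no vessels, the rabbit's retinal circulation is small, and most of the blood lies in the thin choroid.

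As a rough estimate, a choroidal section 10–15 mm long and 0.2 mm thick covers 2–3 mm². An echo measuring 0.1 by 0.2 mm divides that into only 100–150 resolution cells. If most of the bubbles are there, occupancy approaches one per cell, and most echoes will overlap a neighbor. That may blur choroidal detail, but it also means a long strip of strong peaks competing for the 200 places in each frame. Tissue residue and noise compete too, so the allowance can fill even with fewer than 200 bubbles present. When the strongest peaks are kept, lone retinal echoes are liable to be dropped, breaking their tracks before ten frames.

Whether this merely thins the retina or removes it is beyond calculation from these facts. Experimental evidence, though sparse, indicates that the whole retinal layer can vanish under such a cap while the choroid still looks well filled, probably through this competition for places.

She should therefore expect a dense choroidal band and few or no retinal vessels, even in a healthy eye. Reconstructing the same recording without the cap would reveal the problem, if connected vessels appear in the retinal band and stand out from the vitreous. False localizations will make that image unsuitable for measurement. To obtain densities, she should leave the cap off and clean the data before fitting, using a temporal high-pass filter near 50 Hz, lower for slow flow, and subtracting the standard deviation of intensity measured in the vitreous.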